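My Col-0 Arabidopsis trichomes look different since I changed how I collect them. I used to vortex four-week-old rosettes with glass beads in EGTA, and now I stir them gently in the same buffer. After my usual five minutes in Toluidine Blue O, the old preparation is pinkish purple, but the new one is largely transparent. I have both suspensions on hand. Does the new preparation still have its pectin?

It very likely does, and the first thing to try is leaving it in the dye for a full hour. What you describe is normal for stirred trichomes at five minutes. Beads probably damage the wall and give the stain a faster way in, though that mechanism has not been proved. The darker vortexed sample need not be richer in pectin.

Wash both suspensions into phosphate-buffered saline. Using a trimmed tip, combine 20 µL of each with 20 µL of 0.02% aqueous stain, and shield the tubes from light. After sixty minutes, mount the cells in buffer and tally purple, faint and clear ones under bright field. Your vortexed cells will confirm that the stain works. To settle on a routine timing, also examine tubes at 5, 30 and 120 minutes and pick a point where neither preparation gains more positives.

Put another portion in Ruthenium Red, where red walls indicate that pectin remains. I would worry about extraction only if that and the long incubation both came out weak. Confirming it, or excluding a partial loss, takes a chemical assay.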